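## A charged groove mutant can keep a groove-sensitive partner

A common pull-down control puts charged residues into a hydrophobic binding groove, then dismisses whatever still binds as background or as binding elsewhere. That can discard or misclassify real partners. Be alert when one such mutant is your only test of the site, especially if it loses most partners but keeps a few.

This happens with human TRC40, which carries tail-anchored membrane proteins. Adding two groove aspartates (L190D/I193D) to its D74E substrate trap reduces binding of most clients, including Stx5, emerin and Sec61β. Yet golgin-84 binds about as well as before, and two other golgins, CASP and giantin, bind more.

## Reversing the charge separates golgin-84 from CASP

With lysines at the same positions, golgin-84 binding falls substantially. Its retention depends on which residues sit in the groove, although the aspartate mutant alone makes it look groove-independent. CASP binds both mutants more than it binds the parent trap, so it may really bind outside the groove.

All three golgins have a central transmembrane histidine. Attraction between that histidine and the aspartates is a possible explanation for golgin-84, but it does not account for CASP. Alternatively, TRC40 might hold golgins by another feature, such as their coiled coils, with the lysines disturbing that contact indirectly.

## Run the aspartate and lysine mutants together

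A workable check is to blot your partner in parallel pull-downs with empty vector, D74E, D74E/L190D/I193D and D74E/L190K/I193K, using cytosol without detergent or crosslinker. Normalize to bait and include Stx5, which should drop with the aspartates. Treat loss with either mutant as groove-sensitive binding, and above-background retention with both as suggesting, but not proving, another site.

## Beyond the golgins

The clear exceptions here are all golgins, so a central histidine is not an established predictor in other proteins. Check retained partners whether or not they have one.

This behavior is known for overexpressed TRC40 in cultured cells. Other hydrophobic grooves may or may not share it, so do not assume that your own charged mutant has lost all groove binding. If a partner survives it, test the opposite-charge mutant at the same positions before you discard that partner or call its binding groove-independent.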